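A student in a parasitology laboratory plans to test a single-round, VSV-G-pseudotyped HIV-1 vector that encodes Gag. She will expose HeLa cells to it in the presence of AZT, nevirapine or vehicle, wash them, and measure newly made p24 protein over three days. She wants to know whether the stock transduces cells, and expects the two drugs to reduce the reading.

**1. How does the p24 reading arise?**

After a particle enters a cell, reverse transcriptase copies its RNA into DNA. That DNA integrates and is expressed, producing fresh Gag, which contains p24. The inoculum also brings some p24 with it. Blocking reverse transcription prevents the new production while leaving the incoming protein, so a drug comparison separates the two sources.

**2. When can such a drug comparison mislead, and is this one of those occasions?**

It misleads when provirus DNA is measured by PCR in intact Schistosoma mansoni larvae. There the drugs cause no detectable fall, although sequencing shows integration in drug-free larvae, and the default is to use heated vector together with junctions bearing the integrase signature. This student, however, is measuring newly made viral protein in a human cell line. AZT and nevirapine are established to block new infection in such cells, so both are valid controls and she has no reason to replace them.

**3. How should she run and interpret the assay?**

She should seed equal numbers of cells in replicate wells for AZT, nevirapine, vehicle and no vector. She then pretreats the drug wells at 10 μM, matches the solvent across groups, and adds an equal vector dose to all but the no-vector wells. After exposure, she washes thoroughly, restores the appropriate drug or vehicle, and takes a baseline sample to account for leftover inoculum.

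At 48 and 72 hours she measures p24 again, and confirms that viability is similar across groups. For each drug she calculates:

Percent inhibition = 100 × (1 − rise in p24 with drug ÷ rise in p24 with vehicle).

A working stock should give a clear rise with vehicle and little or none with either inhibitor. On seeing that pattern in healthy cells, she should conclude that the stock transduces HeLa cells.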